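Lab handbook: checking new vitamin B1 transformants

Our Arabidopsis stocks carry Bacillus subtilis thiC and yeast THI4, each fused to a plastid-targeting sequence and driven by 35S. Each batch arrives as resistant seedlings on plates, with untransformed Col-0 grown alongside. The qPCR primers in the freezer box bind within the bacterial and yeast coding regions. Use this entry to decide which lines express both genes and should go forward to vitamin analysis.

Use ordinary coding-region RT-qPCR for these stocks. That approach can mislead when plants carry extra copies of their own THIC and THI1, because native transcripts apparently fall and leave normal totals even in thiamin-rich lines. Our primers recognize microbial sequences, so changes in the plant's transcripts cannot conceal transgene expression.

1. Harvest replicate plates of equal age at the same hour, including Col-0. Consistent sampling keeps developmental and daily variation out of the comparison.

2. Extract RNA, treat it with DNase, and prepare cDNA alongside controls lacking reverse transcriptase. Contaminating insert DNA could otherwise make a silent line appear active.

3. Run both stock primer pairs and two stable reference genes, checking efficiency with a dilution series. The references correct for input and reveal failed preparations.

4. Confirm that Col-0, water, and the controls lacking reverse transcriptase give no transgene product. A signal there indicates contamination or nonspecific amplification, which must be resolved before scoring.

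5. Normalize to the references and calibrate to a weak, confirmed expressing line. With efficiencies near 100%, relative expression is 2^(−ΔΔCq). Col-0 cannot be the calibrator because it contains neither target.

6. Read the results at face value. Advance lines that clearly express both genes, and set aside those that repeatedly lack either transcript despite good reference signals. Extra assays separating native from introduced RNA would not change this decision, since the existing primers already do that.

7. Submit selected lines for LC–MS/MS of thiamin, thiamin monophosphate, and thiamin pyrophosphate. Record free thiamin and the molar total separately, because expressing an enzyme does not guarantee more vitamin.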